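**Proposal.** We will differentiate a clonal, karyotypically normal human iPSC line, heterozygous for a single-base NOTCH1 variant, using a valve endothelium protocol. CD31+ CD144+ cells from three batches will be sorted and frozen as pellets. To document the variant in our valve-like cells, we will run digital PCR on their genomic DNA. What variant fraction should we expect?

**Review.** A broad marker pair is standing in for a narrow cell type, so the measurement will average over everything that carries the pair. Here that will include vascular endothelium. In an expression study it would inflate vascular genes and dilute endocardial ones, and I would ask you to exclude CLDN5+ cells and keep the LEPR+ CLDN5− fraction, without relying on NPR3, which misses valve endothelium.

A mixture only shifts an average, however, if its components differ in the quantity measured. You are measuring genomic DNA in descendants of one clone. Vascular and endocardial cells alike inherit one variant copy and one normal copy, so their proportions cannot move the answer.

Expect a variant fraction close to 50% in each batch. The CD31+ CD144+ sort is adequate as written.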